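Sorting gut bacteria with a sugar-binding protein is meant to reveal which species it recognises. I see that the customary clean-up deletes anything undetected before sorting. That sacrifices real binders which were too rare to show up until the sort concentrated them.

My antibody reading is similar. Some HIV antibodies level off below half-inhibition, so a 50% requirement files real activity under resistance. Each time, a pass mark suited to familiar positives erases an unfamiliar kind.

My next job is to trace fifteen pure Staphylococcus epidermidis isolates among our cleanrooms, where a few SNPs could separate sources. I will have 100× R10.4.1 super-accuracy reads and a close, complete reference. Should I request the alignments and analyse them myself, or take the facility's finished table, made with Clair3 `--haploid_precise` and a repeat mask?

That table would contain only SNPs labelled homozygous. Any others are my rare binders or low plateaus, and losing them could merge separate sources.

In Enterobacterales, this option quietly drops well-supported SNPs mislabelled heterozygous, for no known reason. I can only suspect it in my species, and letting every heterozygous call through would probably do more harm than good here too.

I'll request the alignments, run Clair3 and PACU, and keep uniquely mapped repeats at normal depth. I'll recount their pooled sites in every isolate, writing N unless both strands have a clear majority. Rerunning without the haploid option should show whether PACU-only sites were labelled heterozygous. Then I'll validate against Illumina and check marginal clusters with polished assemblies.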